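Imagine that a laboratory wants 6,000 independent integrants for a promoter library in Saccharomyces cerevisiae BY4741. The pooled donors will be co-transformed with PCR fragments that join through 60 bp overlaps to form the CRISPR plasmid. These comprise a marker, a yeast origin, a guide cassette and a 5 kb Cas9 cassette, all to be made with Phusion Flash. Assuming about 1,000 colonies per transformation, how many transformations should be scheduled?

Test the plasmid fragments before scaling up. Purify and dilute each one, and re-amplify it using primers of about 20 nucleotides that match its extreme ends. The original tailed primers are unsuitable, since they give product whether or not the overlaps are present. A correctly assembled plasmid must amplify alongside, and a no-template reaction must stay empty. Practical experience suggests that the Cas9 fragment will fail. If any fragment does, remake the plasmid parts with PrimeSTAR GXL and test again. The donors can still be made with Phusion Flash.

Simply scheduling six transformations would treat every colony as an integrant. Selection demands only the marker and origin, however, and absent plasmid parts leave more colonies unedited than PCR errors do. Expect roughly 40% integration with Phusion Flash parts and about 1.5 times that with the less accurate GXL.

The calculation is:

Transformations = integrants wanted ÷ (colonies per transformation × edited fraction).

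At the assumed yield, this gives about fifteen with Phusion Flash or ten with GXL. Schedule ten with GXL parts, genotype a random sample from the first, and adjust the total to that edited fraction.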